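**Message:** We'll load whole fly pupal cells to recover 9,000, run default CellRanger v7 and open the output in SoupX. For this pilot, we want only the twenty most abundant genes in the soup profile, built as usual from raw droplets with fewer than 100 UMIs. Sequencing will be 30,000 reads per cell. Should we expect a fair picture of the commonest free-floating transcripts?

**Reply:** You have automatic sample selection upstream of a background analysis, and blanks mistaken for samples can exaggerate how much background the real ones carry. CellRanger can indeed call far too many low-UMI barcodes, raising SoupX's contamination fraction severalfold, probably because many are empty. Someone correcting such a library would cap the calls with `--force-cells` and trim off the remaining low peak.

That overcalling could happen to you too, but it acts through the fraction estimated from called cells, which your question never uses. Your ranking comes from raw droplets chosen by UMI count, and changing the cell calls alters neither those droplets nor their counts.

So yes, expect a fair picture, likely dominated by highly expressed genes from abundant or fragile cells. Run the defaults, sort `soupProfile` by its `est` column and take the top twenty.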